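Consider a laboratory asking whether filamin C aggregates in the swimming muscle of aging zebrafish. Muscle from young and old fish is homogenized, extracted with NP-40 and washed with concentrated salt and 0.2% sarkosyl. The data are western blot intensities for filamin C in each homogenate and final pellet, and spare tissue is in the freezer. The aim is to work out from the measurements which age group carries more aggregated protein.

The usual approach equates pellet signal with aggregation, but healthy filamin C binds F-actin, which can survive these washes.

Let B be the functional, bound protein and A the aggregated protein. If a preparation retains fractions b and a of them, its signal is P = bB + aA. Between groups, ΔP = bΔB + aΔA. When B is large and A is scarce, a loss of B can outweigh a severalfold gain in A, so P falls as aggregation rises.

For P to track A, b must approach zero while a remains useful. This gives two requirements: actin must be undetectable, and a known aggregate must remain. A positive control alone tests only a.

Start with these steps at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Lyse a 10% homogenate with 0.5% Triton X-100, centrifuge for 20 minutes at 20,000 × g, resuspend and repeat.
2. Give two washes in 1.6 M sucrose containing 0.5% Triton. These and subsequent spins take 45 minutes at 130,000 × g.
3. Digest for 16 hours with 40 units/mL DNase I in 1 M NaCl, 20 mM magnesium chloride and 30 mM calcium chloride. Centrifuge and wash without enzyme.
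4. Give two washes in 0.5% sarkosyl.
5. Solubilize in 8 M urea with 1% SDS.

Adjust the washes on pilot muscle until both requirements hold, remembering that harshness also lowers a. Then blot homogenate, mild pellet and stringent pellet from every fish. If stringent bands are too faint to measure, score their presence blind and compare proportions.

Finally, ask whether positive fish have weaker mild pellets, ideally within each age group. With unchanged totals, that fits a shift from B to A without proving it. Evidence for such reversals is narrow, and the role of actin is inferred, so let the paired preparations show whether filamin C behaves this way.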